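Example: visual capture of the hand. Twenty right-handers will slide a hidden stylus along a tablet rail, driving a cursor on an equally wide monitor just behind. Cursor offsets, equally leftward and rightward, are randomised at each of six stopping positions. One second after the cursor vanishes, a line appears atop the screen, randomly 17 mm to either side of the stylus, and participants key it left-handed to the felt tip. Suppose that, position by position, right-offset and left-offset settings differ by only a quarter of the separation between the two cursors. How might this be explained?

The cursor's influence has to enter the felt hand position, survive a second in memory, and then be transferred to a line on another surface. That transfer can introduce leftward, rightward or position-specific errors, but these are shared by both offsets at each position and drop out of your subtraction.

The last step could lose some signal, because the line starts around the true stylus position, so stopping short pulls settings towards zero shift. However, reducing a true 75% capture to 25% would require people to make only a third of the necessary adjustment, leaving settings from the two starting sides about 23 mm apart. A few millimetres is more plausible with free adjustment, and your data will show it. A 3 mm gap would only correct 25% to about 27%.

I would therefore read this as real, partial capture, with the report weighted roughly one quarter to the cursor and three quarters to the hand's own signals. The likeliest explanation is that cursor and hand occupy different surfaces and are only partly treated as one object, while you explicitly ask about the felt tip. The visual trace may also fade during the delay while proprioception remains available. Varying the delay and overlaying the display on the hand's plane would separate those contributions.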